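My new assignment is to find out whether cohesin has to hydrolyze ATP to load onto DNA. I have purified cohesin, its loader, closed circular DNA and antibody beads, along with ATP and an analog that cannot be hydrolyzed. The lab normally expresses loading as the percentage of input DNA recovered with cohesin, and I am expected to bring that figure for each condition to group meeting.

The obvious first move is to wash in cold salt and show release by linearization. Yet without hydrolysis, a cohesin–loader intermediate already encircles DNA and would satisfy both criteria, inflating my analog figure.

I'll therefore follow the washes with 60 minutes at 32°C in nucleotide-free 500–750 mM NaCl, treating every condition alike. That clears the intermediate and spares fully loaded rings. After another wash, the percentage of input remaining, compared with a no-nucleotide sample, is my loading figure. The timing comes from fission yeast proteins, so I'll verify it with a time course.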